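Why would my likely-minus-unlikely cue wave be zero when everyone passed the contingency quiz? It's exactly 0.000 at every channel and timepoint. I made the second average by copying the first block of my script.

You are almost certainly subtracting an average from itself. Even with no learning, noise would leave a nonzero difference.

In the copied block, check whether you still select the likely cue's event code or average the first block's epochs. Then check that the subtraction names two different variables. In Python, also use .copy() before in-place changes, since two names can point to one object.

Clear the workspace, rerun for one participant, and print each condition's trial indices, which should not overlap. If they match, fix the selection or event mapping. If they differ but the averages match, fix the averaging line. If the averages differ, fix the subtraction.

Afterwards, replace both blocks with one function that takes the condition, and regenerate any saved averages.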